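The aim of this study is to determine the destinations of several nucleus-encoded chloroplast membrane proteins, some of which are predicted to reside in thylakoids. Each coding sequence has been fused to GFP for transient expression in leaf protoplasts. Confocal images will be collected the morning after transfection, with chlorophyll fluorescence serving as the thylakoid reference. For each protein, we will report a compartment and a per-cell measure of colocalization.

**Main comparison.** Every fusion will be expressed in both light and darkness. The customary dark night is insufficient by itself, because a thylakoid protein can be imported and then remain in the stroma. A weak proton motive force is the suspected cause. Evidence for this behavior is confined to one overexpressed protein and its truncations, so each candidate gets its own test.

**Plants.** Donors will be raised under reversed lighting, with 12 hours on and 12 hours off. Matching the incubation to their daytime improves the yield of healthy cells.

**Incubation.** Transfected, washed protoplasts in W5 solution will be shared between two plates held at 22 °C for 12 hours. One will sit under the chamber lamps and the other will be kept dark. In the absence of an established optimum, intensity will match that used for growth.

**Controls.** A soluble stromal marker will undergo both treatments and must remain distinct from chlorophyll in light. An inner envelope marker will accompany each fusion, because chlorophyll correlation alone cannot separate envelope from stroma.

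**Measurement.** Pearson coefficients against chlorophyll and the envelope marker will be obtained for roughly 16 cells per treatment, after spectral unmixing where available. Approximate chlorophyll values are zero for stroma and 0.7 for thylakoids. Envelope proteins should give roughly 0.2 to 0.3 with chlorophyll and 0.8 to 0.9 with their marker.

**Decision rule.** Where light shifts a fusion onto chlorophyll without shifting the stromal control, the illuminated cells will determine the assignment. Where the treatments agree, either may be used. Claims of membrane insertion will await biochemical tests.

**Deviations.** Samples inadvertently kept only in darkness will receive five hours of illumination before imaging and be flagged, since this recovery is less well supported. Cycloheximide added to an aliquot at the start of illumination will test whether previously made protein moves.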